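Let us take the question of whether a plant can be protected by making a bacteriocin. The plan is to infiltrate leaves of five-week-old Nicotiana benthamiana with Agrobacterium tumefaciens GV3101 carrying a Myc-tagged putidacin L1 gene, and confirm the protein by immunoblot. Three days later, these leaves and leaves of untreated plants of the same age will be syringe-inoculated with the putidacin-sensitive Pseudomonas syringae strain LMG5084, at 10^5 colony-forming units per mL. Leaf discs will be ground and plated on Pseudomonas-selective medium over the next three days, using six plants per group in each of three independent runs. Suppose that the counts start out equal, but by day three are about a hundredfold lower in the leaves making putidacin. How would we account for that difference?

Colony counts measure recoverable Pseudomonas, whatever limited its growth. The two groups differ in putidacin, but also in having been infiltrated with Agrobacterium three days earlier. N. benthamiana recognises Agrobacterium and mounts defences that can restrict a later P. syringae infection. If putidacin were entirely inactive, counts could therefore still start equal and then diverge. Suppression of roughly tenfold or more is plausible, enough to account for much, and possibly all, of the gap. The immunoblot establishes only that the protein is present.

Putidacin released during grinding could also kill bacteria in the extract. Equal starting counts argue against this being large, since the protein was already present at inoculation.

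The hundredfold reduction can thus be attributed only to the agroinfiltration treatment as a whole. Agrobacterium-induced resistance probably contributes, and putidacin's share cannot be determined from this comparison. The control leaves should receive GV3101 carrying an empty vector or an irrelevant protein, at the same density and timing. A further reduction relative to those leaves, absent with a putidacin-insensitive Pseudomonas strain, would demonstrate protection by the bacteriocin.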